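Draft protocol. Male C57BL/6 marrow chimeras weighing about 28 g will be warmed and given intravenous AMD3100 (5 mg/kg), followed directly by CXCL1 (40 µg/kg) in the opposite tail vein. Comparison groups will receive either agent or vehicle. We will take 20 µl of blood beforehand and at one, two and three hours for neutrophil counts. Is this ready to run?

Comments. Repeated bleeding is the obvious concern, but 80 µl in total is well below a tenth of these animals' blood volume.

Less conspicuous is that one active treatment starts before the animal has had any time to adjust to another. Coinciding challenges can overwhelm a body that copes with each, so familiar doses offer no guarantee.

Using opposite veins still makes these injections effectively simultaneous, and AMD3100 with intravenous CXCL1 at these doses can then be rapidly fatal, even to wild-type controls. You could lose the combination group before its one-hour bleed. The cause is unknown and the finding is not consistent across labs, but spacing the doses costs little. Please revise as follows.

1. Inject AMD3100, and give CXCL1 20 minutes later. Never premix them or give them back to back.
2. Match that timing with vehicle injections in the comparison groups, and call the second injection time zero.
3. Test the schedule in a few mice under continuous observation, with humane endpoints settled beforehand. If they show distress, stop and reconsider dose, route and interval.
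4. Proceed if they remain well and their counts exceed both single-agent groups, expecting about 10 to 14 times baseline.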